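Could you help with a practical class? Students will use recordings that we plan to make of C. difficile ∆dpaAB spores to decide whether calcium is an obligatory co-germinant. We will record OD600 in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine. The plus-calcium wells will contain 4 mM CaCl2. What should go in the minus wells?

Your students will attribute everything those wells lose to one function. That misleads whenever the thing removed serves two. A mutation that stops the regulator YAP binding TEAD, for instance, also loosens its hold on another partner, SRF, making TEAD seem necessary where it isn't.

These spores appear to need low-micromolar calcium, probably as a cofactor, well below co-germinant levels. A chelator would remove both roles, and the class would wrongly answer "obligatory".

Fill the minus wells with untreated buffer and both germinants, labelled "no added calcium". Expect a modest 10–15% fall within an hour. Record a separate 0–50 µM EGTA series, sampling closely at 2–10 µM. At the lowest largely blocking dose, add equimolar CaCl2 with and without EGTA, so students can distinguish rescue from stimulation.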